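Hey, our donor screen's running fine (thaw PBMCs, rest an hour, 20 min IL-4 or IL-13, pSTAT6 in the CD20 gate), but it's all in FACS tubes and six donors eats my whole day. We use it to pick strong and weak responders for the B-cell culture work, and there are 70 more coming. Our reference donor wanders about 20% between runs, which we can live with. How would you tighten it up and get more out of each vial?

Move it into 96-well plates, and add next-day CD23 for picking responders. pSTAT6 can overrate donors rich in a truncated IL-13Rα1 isoform that triggers phosphorylation but dampens later responses in culture. This is less certain for IL-4, which also uses another receptor. Plates should make 12 to 16 donors per run manageable.

1. Thaw in groups of four, keeping each group's rest at an hour. Count while they rest.
2. For pSTAT6, plate 300,000 to 500,000 cells per well in polypropylene deep-well plates, with unstimulated, IL-4 and IL-13 wells for each donor. About 2,000 acquired B cells per well is plenty.
3. Freeze single-use cytokine aliquots for the whole screen. Add cytokine and then fixative by multichannel in the same order, so every well gets 20 minutes.
4. If you use methanol, bank the plates in it at minus 80 °C, then stain several together with one master mix. Use a plate loader if available.
5. Negatively select B cells from the remainder, culture 24 hours with and without each cytokine at 20 ng/mL, and stain viability, CD19 and CD23. Score percent CD23-positive, treated minus untreated.
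6. Keep the reference donor in every run, rank CD23 scores relative to it, and repeat only your chosen extremes, ideally when you thaw them for culture.

pSTAT6 needs only about 1.5 million cells per donor, so once you know your B-cell yield, ask for screening aliquots sized for both assays if samples aren't frozen yet. Otherwise, put leftovers straight into pilot cultures or save pellets for DNA.

Before switching, run the reference and a few strong and weak responders in both formats to check recovery and ranking, plotting CD23 against pSTAT6 for each cytokine.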